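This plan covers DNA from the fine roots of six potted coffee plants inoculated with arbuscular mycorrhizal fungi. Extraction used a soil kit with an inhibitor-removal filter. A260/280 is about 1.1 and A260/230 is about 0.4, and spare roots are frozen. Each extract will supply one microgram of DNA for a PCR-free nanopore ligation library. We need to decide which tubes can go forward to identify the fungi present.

Most people would first clean up or re-extract these samples, and we will do so. Poor ratios mislead when a kit extract is heavily diluted for endpoint PCR of a short, multicopy target, which tolerates little template and some ultraviolet-absorbing material. Our libraries instead take a microgram without amplification, so contaminants reach the enzymes and pores without that dilution. We will repurify, measure DNA by fluorometry and check fragment length. Only extracts meeting the library specifications, typically A260/280 near 1.8 and A260/230 around 2.0, will proceed.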